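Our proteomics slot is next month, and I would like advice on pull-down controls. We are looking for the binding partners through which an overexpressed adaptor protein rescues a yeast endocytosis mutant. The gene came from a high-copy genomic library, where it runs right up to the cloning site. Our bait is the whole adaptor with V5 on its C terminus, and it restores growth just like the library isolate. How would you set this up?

Your bait needs one check before any pull-downs. A reading frame that crosses the cloning site acquires a foreign ending, which can cause suppression, and V5 may mimic it. You could end up cataloguing partners of an accidental mutant.

Sequence both junctions and translate through to the first stop. Then assay the full-length, untagged adaptor, with native promoter and 3′ UTR in the same vector, beside the isolate, bait and empty vector on one plate. If it rescues similarly, proceed, using it as your no-tag control. If not, frame the proteomics around the altered protein.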